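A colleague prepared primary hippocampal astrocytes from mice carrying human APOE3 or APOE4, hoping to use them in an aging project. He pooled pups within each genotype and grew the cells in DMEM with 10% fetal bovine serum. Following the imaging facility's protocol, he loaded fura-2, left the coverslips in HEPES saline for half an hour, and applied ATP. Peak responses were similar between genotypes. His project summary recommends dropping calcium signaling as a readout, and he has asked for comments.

The recommendation is premature, because these cells were measured only after serum removal. In immortalized astrocytes, that step raises APOE3 peaks to APOE4 levels within a few minutes and conceals a gap of two- to threefold. Longer equilibration does not help, since the effect lasts overnight, and neither does B27.

Whether primary cells behave this way is uncertain. The evidence rests on one immortalized pair, the role of lipoproteins is inferred from depletion, and serum is not brain extracellular fluid. He should therefore compare both baths before adopting either.

1. Prepare male and female cultures separately, with at least three independent preparations per genotype and sex. The genotype difference may be confined to males, so pooling could dilute it.
2. Make phenol-red-free DMEM with 10% serum from one lot, buffered to pH 7.4. Load the dye, rinse two or three times in this medium, and allow 20-30 minutes in it for de-esterification.
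3. Divide sister coverslips into three groups. Keep the first in serum, move the second to serum-free saline for five minutes, and give the third five minutes in saline followed by five back in serum. An additional group in lipoprotein-deficient serum would probe the role of lipoproteins.
4. Record a baseline at 37°C and apply 100 µM ATP dissolved in each group's own bath, so that stimulation does not wash serum away.
5. Correct each wavelength for background and form F340/F380. Extract the resting ratio, the peak rise and the proportion of that rise left after 20 seconds. His existing traces deserve this analysis too, since a lower resting ratio and slower decay in APOE4 can survive in saline.
6. Test the genotype-by-medium interaction, accounting for sex and using preparations as replicates. Repeat with a different serum lot.

If withdrawal reversibly enlarges only the APOE3 response, he should keep the readout, record in serum and study withdrawal separately. If peaks match in both baths for both sexes, with adequate precision and unsaturated dye, dropping peak amplitude would be justified.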